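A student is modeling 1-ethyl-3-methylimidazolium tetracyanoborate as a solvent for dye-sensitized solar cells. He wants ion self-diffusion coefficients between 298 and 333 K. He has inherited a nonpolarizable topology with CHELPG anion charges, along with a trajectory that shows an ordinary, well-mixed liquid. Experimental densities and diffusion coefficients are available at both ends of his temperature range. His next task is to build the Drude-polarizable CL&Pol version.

**Question 1. Does the inherited trajectory justify keeping the anion charges?**

It does not, because trouble can emerge only after polarization is switched on. In phosphonium liquids, CHELPG tetracyanoborate can then gather into clusters, and both ions diffuse some four to seven times too slowly. One possible reason is that fitting the outer potential leaves boron and carbon charges poorly defined, and induced dipoles magnify the local errors. Whether an imidazolium salt suffers equally is not established, so he should build an alternative and test both.

**Question 2. How should he build that alternative?**

He should use atomic dipole moment corrected Hirshfeld (ADCH) charges. After optimizing the anion, he passes its wavefunction to Multiwfn. The analysis shares the electron density among atoms, then reproduces each atomic dipole with nearby correction charges that sum to zero. He takes the corrected charges, averages over equivalent atoms, and ensures that q_B + 4q_C + 4q_N = −1, unscaled. He writes them into the topology first and generates Drudes afterward, checking that each core plus Drude returns the ADCH value.

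He then scales Lennard-Jones well depths for cation–anion interactions alone and inspects the pair coefficients. Including like-ion pairs can spoil the repair, giving too little density and diffusion around ten to twenty times too high.

**Question 3. How does he decide which model to trust?**

He runs two simulations differing only in anion charges. For each, he compares the anion–anion radial distribution function with the inherited one, then checks density and diffusion against experiment at both temperatures. Extra close contacts and slow motion that disappear with ADCH implicate the fitted charges. Low density with rapid motion sends him first to the Lennard-Jones scaling. He accepts a model only if it passes all these checks, since ADCH is not known to be better in general.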